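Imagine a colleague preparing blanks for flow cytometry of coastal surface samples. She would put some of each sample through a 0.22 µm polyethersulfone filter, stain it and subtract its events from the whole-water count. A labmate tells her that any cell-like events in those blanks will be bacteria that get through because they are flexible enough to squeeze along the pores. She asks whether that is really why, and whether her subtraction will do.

Squeezing is only a possibility, as are oversized pores; neither has been shown to be the cause. The passage itself is real. About a tenth of heterotrophic prokaryotes get through, disproportionately from small-celled groups, so her subtraction would make counts about a tenth too low.

She should subtract a cell-free blank instead, and count the filtrate as a sample at the same sensitive settings. Blank-corrected filtrate divided by blank-corrected whole water gives her own membrane's passage fraction. Whenever she dilutes with filtrate, she should add those cells to the starting abundance, allowing 12% if uncounted.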